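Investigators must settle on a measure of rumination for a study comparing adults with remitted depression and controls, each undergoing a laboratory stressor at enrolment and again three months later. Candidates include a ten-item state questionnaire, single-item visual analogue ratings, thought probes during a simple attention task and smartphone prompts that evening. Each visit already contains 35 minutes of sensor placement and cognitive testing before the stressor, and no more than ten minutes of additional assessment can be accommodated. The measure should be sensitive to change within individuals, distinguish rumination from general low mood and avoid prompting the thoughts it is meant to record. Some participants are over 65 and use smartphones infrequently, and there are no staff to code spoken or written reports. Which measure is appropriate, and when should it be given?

Thought probes during the attention task are the best fit. They sample thinking as it happens, can be worded without mentioning the stressor or sadness, and need neither coding nor a smartphone.

At each visit, give a three-minute block with four probes just before the stressor is announced, ideally after a short break from cognitive testing. An earlier baseline could hide a rise, because rumination can fall during the 35 minutes of preparation. Give a six-minute block with eight probes starting about two minutes after the stressor ends, before any feedback or debriefing. The remaining minute covers instructions and a sadness rating with each block. Keep the task slow and easy, with large text and labelled buttons, because a demanding task suppresses rumination.

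Each probe should ask whether attention was on the task, the surroundings, something past, something ahead or nothing in particular, followed by a 1 to 7 rating of how hard the thought was to let go. Define the primary score in advance as the mean rating, with on-task and blank responses scored lowest, and use past-focused thought as a secondary outcome. Compare groups in a mixed model including block, visit and age, as older adults report less mind wandering. Then check whether the effect survives adjustment for sadness.

The main weakness is that so few probes give a noisy score, so pilot with 10 to 15 people, including some over 65. If scores sit at the floor, use the ten-item questionnaire once, after seven minutes of quiet rest, choosing a version about repetitive thinking rather than feelings. It is usually more reliable and cannot prompt thoughts it asks about afterwards, but overlaps more with mood. Visual analogue ratings are better when a detailed time course matters most, while evening prompts would disadvantage the older participants.

Use parallel stressor versions and, if ethics approval allows, defer full debriefing until the second visit. Even then, a repeated social stressor may produce almost no rise in rumination while still raising stress and heart rate. Whether this holds in remitted depression or after three months is uncertain, so pilot both exposures and check the rise in rumination separately at each visit.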